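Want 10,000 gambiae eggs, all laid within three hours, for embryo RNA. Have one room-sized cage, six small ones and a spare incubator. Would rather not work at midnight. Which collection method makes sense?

Use the six small cages in the spare incubator, with its light cycle shifted so that dusk falls at about 10 am. Gravid gambiae lay most heavily just after dark, and in small cages they find the dish quickly. The room-sized cage suits overnight collections, but laying there is harder to concentrate into three hours.

Aim for 100 to 150 females per cage, with similar numbers of males. If only a third of 600 females lay 50 eggs each within the window, you reach 10,000, so the higher number gives you a margin.

- Move pupae or new adults into the incubator at 27 °C and 75 to 80% humidity, on the shifted 12:12 cycle with 10% sugar. They will adjust while they mature and mate. An LED strip on a timer will do for lighting.
- Blood-feed at five to seven days old, around their new dusk, and check that most engorge.
- Wait three days with no laying surface available. Use wick sugar feeders and screen any water trays, since females will dump eggs on wet cotton.
- At lights-off, give each cage a dish of shallow water lined with filter paper, then keep the door shut.
- Remove the dishes after three hours. Age them at 27 °C if needed, then rinse the eggs onto fine mesh, pick out adult debris, blot, and snap-freeze or homogenise thoroughly in TRIzol.

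Do a trial run and count eggs from a photograph. The youngest will still be white, so a dark background helps. If the yield is short, refeed and repeat with an extra day before offering dishes, or pool frozen three-hour collections if they needn't come from one day.

If laying is still too slow, transfer gravid females into cups over wet paper, 20 to 30 each, at dusk. If the cages won't fit in the incubator, use fewer at higher density, or shift the lights in the large cage's room and keep them there.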